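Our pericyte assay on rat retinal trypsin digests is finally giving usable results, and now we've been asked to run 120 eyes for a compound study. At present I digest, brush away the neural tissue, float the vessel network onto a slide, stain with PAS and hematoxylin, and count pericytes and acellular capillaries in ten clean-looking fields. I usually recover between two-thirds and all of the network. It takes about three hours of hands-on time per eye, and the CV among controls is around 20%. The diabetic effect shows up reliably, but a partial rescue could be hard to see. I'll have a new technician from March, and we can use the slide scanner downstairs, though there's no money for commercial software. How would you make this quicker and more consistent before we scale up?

I'd first replace the hand-picked fields with systematic sampling from scans, since choosing clean areas from incomplete networks probably adds both noise and bias.

1. Scan existing slides at 20x, or 40x if nuclei are ambiguous. In QuPath, which is free, place 15 to 20 fields at a fixed distance from the disc, within the radius preserved in every network, with written exclusion rules. Counts can vary with position, so uneven tissue loss could mimic or hide a rescue. Record recovered area too, to check whether diabetic networks lose more.
2. Count blind, expressing pericytes and acellular capillaries per capillary length or area. Automate the vessel measurement, but identify pericytes manually until a classifier matches your counts.
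3. Standardize fixation and digestion, using one trypsin lot, and stagger four to six eyes per batch. Repeated gentle water washes can replace much of the brushing, and dipping tools in trypsin stops vessels sticking. If recovery stays uneven, pilot elastase on spare eyes.
4. Train the technician on 10 to 15 spare eyes, and aim for counts within about 10% of yours on shared images.
5. Balance treatment groups across batches and operators, and treat the rat as the experimental unit.

Before committing, rescore about ten old controls this way to see whether the CV falls. At 20%, detecting a difference equal to 15% of the control mean takes about 29 rats per group for 80% power, against 17 at a CV of 15%, so favor fewer, larger groups.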